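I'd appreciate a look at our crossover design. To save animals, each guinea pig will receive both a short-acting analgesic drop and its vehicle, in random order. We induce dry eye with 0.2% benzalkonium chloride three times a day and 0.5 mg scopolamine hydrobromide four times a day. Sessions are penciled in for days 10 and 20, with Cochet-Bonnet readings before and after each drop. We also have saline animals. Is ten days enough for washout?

Your session dates matter more than the washout. On day 10, expect swollen, possibly ulcerated corneas that hardly register touch, leaving no hypersensitivity to relieve. By about day 21, the same dosing produces oversensitive eyes. Each animal would serve as its own control in two opposite states, and randomizing the order cannot repair that.

Continue induction through the numb period, with your veterinarian watching ulcers against agreed humane endpoints. On day 21, count spontaneous blinks and measure eyelid opening first. Then work down from 60 mm in 5 mm steps until two touches out of three produce blinking. Assign sequences only when animals respond at longer lengths than the saline group, still have dry eyes, and are largely free of edema and ulcers. Otherwise, review their welfare and retest later. That check matters because the timeline has only narrow support.

Place both sessions within days 22–35, and give both inducing agents throughout, including during washout. Base the gap on your drug's duration of action. Sensitivity may keep climbing, so retain your pre-dose readings and include period in the analysis. Interpret movement toward normal as relief only if the slit lamp shows no deterioration.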